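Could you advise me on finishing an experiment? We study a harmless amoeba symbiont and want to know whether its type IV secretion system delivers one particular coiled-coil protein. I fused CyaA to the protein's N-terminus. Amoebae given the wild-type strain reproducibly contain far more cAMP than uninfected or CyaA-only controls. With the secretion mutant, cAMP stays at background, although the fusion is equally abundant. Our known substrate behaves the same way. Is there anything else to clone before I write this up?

You can write it up with the construct you have. Reporter placement becomes a concern when a fusion gives no signal, because some substrates travel efficiently only with CyaA on one particular end. A negative would therefore have required the opposite fusion, however good the blot looked. Yours already raises cAMP reproducibly, and the rise depends on the secretion system, so a failure with the other arrangement would not overturn it. Plot wild type, mutant and controls together, include the blot, state where CyaA was attached, and report secretion-dependent delivery.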